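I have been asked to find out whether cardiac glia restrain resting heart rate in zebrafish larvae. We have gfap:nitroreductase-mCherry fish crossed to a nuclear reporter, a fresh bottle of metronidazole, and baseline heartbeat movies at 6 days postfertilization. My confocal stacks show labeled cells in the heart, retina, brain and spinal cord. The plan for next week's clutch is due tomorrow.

A bath would also kill central glia, which could change heart rate. I will inject metronidazole into the caudal vein instead, letting the route supply the selectivity that gfap lacks.

Will enough arrive? Averaging over the body suggests roughly a hundredfold dilution, but this vein drains to the heart, which meets the bolus before it disperses. The drug can enter nervous tissue, but may arrive there too dilute to kill. That explanation is unmeasured, yet injection can deplete the heart without detectable retinal loss.

I will pilot doses and single versus daily injections during days 3 to 5, with matched vehicle, and keep the lowest effective exposure. On day 6, I will count nuclei and calculate each organ's loss as 1 − treated mean / vehicle mean, using background-subtracted mCherry. If the retina dims along with the heart, I will reduce the dose.

Evidence for sparing is thin, so I will inspect the brain and spinal cord too. Finally, I will check whether laser ablation, against its own control, reproduces any rate change.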